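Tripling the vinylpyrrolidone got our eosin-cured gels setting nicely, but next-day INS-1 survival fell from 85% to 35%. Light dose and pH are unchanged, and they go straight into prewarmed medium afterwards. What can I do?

The extra vinylpyrrolidone is the likeliest culprit. Cells sit in the full concentration until the gel sets, and unreacted monomer then leaches into their medium overnight. I'd try 1.5 and 2 times your original amount and keep the lowest that sets. Around 37 mM (0.4% v/v) is a common starting point. Add the cells last, in batches small enough to cure within a few minutes, then give the gels three five-minute washes in at least twenty volumes of medium. Change it again at one and four hours.

Also try curing and washing at 4 °C, with ten minutes per wash, before warming the gels. Cold can protect cells from dimethylacrylamide, probably by slowing uptake, but that may not carry over to vinylpyrrolidone and INS-1. Recheck setting and stiffness, and keep chilling time consistent, as cold slows curing and can stiffen GelMA.

Next is radical damage during curing, since faster polymerisation can be harder on cells at the same light dose, and INS-1 have weak antioxidant defences. Washing won't rescue that, so find the shortest exposure that now gives a usable gel. Keep the usual 50 µM mercaptoethanol in the recovery medium, but leave antioxidants out of the precursor, where they can interfere with curing. Also check the bottle, as tripling old or yellowed monomer triples its impurities.

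A tighter network could contribute, though it's less likely to kill so many overnight. If death is concentrated in the centre, cast gels no thicker than 1 mm.

To separate these in one experiment, expose suspended cells to the old and new precursors in the dark for your usual handling time, then wash and plate them beside untreated cells. Alongside, make the new gels unwashed, washed warm, and cured and washed cold, and stain at two and 24 hours. Chill some untreated cells to check they tolerate it. Death in the dark implicates the monomer, rescue by washing points to leachables, and early death only in cured gels suggests radicals. Include a cell-free gel, because eosin fluoresces in the calcein channel.

If no concentration gives both setting and survival, return to the original level and raise the macromer by a few percentage points, curing under a coverslip to limit oxygen inhibition. Failing that, PEG-norbornene with a dithiol crosslinker is generally kinder to beta cells and needs no vinylpyrrolidone.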